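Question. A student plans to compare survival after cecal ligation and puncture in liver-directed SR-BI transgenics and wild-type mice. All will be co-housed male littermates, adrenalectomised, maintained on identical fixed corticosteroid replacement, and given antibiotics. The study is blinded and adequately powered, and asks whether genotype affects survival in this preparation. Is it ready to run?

Model answer. Differences in gut flora are the obvious concern, but co-housing littermates addresses them.

A subtler issue is that increasing one organ's uptake of a nutrient can starve another. In intact mice, hepatic SR-BI overexpression can exhaust adrenal lipid, probably by diverting HDL cholesterol. Corticosterone then rises too little during sepsis, and the added mortality can be mistaken for a direct immune effect.

That requires the animals to depend on their own adrenals. These mice have none, and both genotypes receive the same hormone supply, so unequal adrenal reserves cannot separate the curves.

The student should proceed with the two groups, without extra rescue arms. She should apply the same humane endpoints throughout, compare survival by log-rank test, and report the result for this preparation.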